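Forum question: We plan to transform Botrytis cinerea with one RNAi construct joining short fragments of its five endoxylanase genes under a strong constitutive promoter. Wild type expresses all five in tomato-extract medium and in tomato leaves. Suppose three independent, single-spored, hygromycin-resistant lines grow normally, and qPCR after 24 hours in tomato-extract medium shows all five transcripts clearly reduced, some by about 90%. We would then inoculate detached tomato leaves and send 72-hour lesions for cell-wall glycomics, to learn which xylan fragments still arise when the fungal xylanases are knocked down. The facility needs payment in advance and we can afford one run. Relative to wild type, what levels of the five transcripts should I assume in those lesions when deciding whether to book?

Your qPCR shows that the construct can silence all five genes after a day in liquid medium. Three independent lines make an insertion-site accident unlikely, and normal growth argues against general sickness lowering the transcripts. The facility, though, will receive material from a fungus that has spent three days infecting a leaf.

The construct has to get there first. There is no hygromycin in the leaf, and Botrytis conidia are multinucleate, so single-sporing does not guarantee that every nucleus carries it. Still, wholesale loss from three lines within 72 hours seems unlikely.

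It then has to be transcribed and processed into enough small RNA. A constitutive promoter need not be equally active during infection. Botrytis also makes its own small RNAs while attacking a host, and these may compete for the same processing machinery, while some of your silencing RNA could be exported. Nothing you have measured shows that the effective supply holds up.

Those RNAs then meet their targets. Tomato extract offers soluble nutrients, whereas a lesion presents intact walls and a changing sugar supply, which could induce the xylanases much more strongly. Expression in both settings does not mean equal expression. If less xylan is digested, weaker sugar repression could also push transcription upward. Both supply and demand can thus move against you, and your weaker knockdowns have little margin.

Finally, whatever message escapes becomes secreted enzyme, which keeps cutting as the lesion grows. Fragments made by those residual xylanases would look just like the xylanase-independent products you hope to find, and the glycomics could not separate them.

For booking purposes, I would assume roughly wild-type levels of all five transcripts, and hold the payment. First run qPCR on 72-hour lesions from the three lines and wild type, normalised to fungal reference genes, freezing matched lesions for the facility. Book only if one line retains strong knockdown of all five. Loss of silencing is my expectation, held with moderate confidence, but I am very sure the culture figures cannot justify your only run.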